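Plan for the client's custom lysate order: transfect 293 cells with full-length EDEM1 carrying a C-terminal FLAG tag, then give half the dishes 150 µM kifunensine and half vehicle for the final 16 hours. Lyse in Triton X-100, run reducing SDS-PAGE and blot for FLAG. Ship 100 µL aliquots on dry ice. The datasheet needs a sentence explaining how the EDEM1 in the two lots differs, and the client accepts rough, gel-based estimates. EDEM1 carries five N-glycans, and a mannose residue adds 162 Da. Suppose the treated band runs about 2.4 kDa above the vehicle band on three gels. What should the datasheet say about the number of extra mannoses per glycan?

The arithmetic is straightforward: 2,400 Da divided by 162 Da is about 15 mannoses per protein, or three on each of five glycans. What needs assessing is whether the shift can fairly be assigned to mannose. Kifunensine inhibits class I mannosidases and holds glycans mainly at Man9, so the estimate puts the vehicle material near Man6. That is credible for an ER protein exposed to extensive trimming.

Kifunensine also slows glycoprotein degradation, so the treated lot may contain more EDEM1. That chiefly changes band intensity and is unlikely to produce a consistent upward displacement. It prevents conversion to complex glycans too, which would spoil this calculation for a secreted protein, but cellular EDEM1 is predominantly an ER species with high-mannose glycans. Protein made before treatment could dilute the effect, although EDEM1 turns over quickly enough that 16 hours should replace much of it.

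Everything so far assumes that the polypeptide under the glycans is identical in both lots. Need it be? Full-length EDEM1 loses its signal sequence slowly and exists in cleaved and uncleaved forms a few kilodaltons apart. If much of the pool is replaced while ER quality control is disturbed, their proportions could change. The blot would show the same displacement as for 15 mannoses, however often it was repeated.

That makes the assignment ambiguous without showing it to be wrong. The further point is empirical and could not have been predicted from the drug's target: after prolonged treatment, tagged EDEM1 tends to keep an upward shift even when deglycosylated. Support for this is limited, the cause is unknown, and extra mannose may well be present too. Running PNGase F digests of both lots in adjacent lanes would reveal any remaining gap.

The datasheet should read: “Kifunensine-treated EDEM1-FLAG has an apparent mass about 2.4 kDa above the control. This may reflect glycan or polypeptide processing, and mannose number was not determined.” I would offer no per-glycan estimate without that digest.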